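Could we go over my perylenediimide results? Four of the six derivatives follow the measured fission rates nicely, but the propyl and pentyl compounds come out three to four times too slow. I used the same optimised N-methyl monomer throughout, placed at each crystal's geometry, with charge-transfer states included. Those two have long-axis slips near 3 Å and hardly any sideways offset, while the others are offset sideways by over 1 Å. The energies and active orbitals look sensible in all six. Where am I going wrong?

I'd suspect the methyl cap first. A long-axis slip near 3 Å with little sideways offset puts side-chain hydrogens over the neighbour's π core. Methyl misses that contact, which can change the coupling up to about twofold while energies look fine. You are only missing a factor of about two in coupling, and the larger offsets probably keep the other four's chains clear.

1. Rebuild both outliers with at least N-ethyl, oriented as in the crystal, keeping the slips and spacing. The coupling can move either way, and ethyl may not suffice, so check it against the full chains at one affordable level.
2. If the gap remains, test the frozen geometry. Transfer integrals oscillate and change sign with long-axis slip, and the two charge-transfer pathways can nearly cancel, leaving thermal motion to supply much of the real coupling. Scan both slips by ±0.3 Å in 0.1 Å steps for the outliers and one well-behaved compound, printing each pathway with its sign. If you find a dip or steep slope, average the squared coupling over displacements, starting with a Gaussian width of 0.1 Å. Crystal molecular dynamics snapshots are the more rigorous alternative.
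3. If the scan is flat, examine the energies. Small sideways offsets can lower the charge-transfer states and shift the singlet, so sensible values may still be 0.1 to 0.2 eV out. Vary them that much, and diagonalise the Hamiltonian if the gaps are comparable to the transfer integrals.
4. Check the transplanted monomer by repeating one outlier with its crystallographic core, relaxing only the hydrogens. Small distortions matter most near a cancellation.

Apply any change of method to all six, so that the good four act as controls. If none works, try trimers and check the measured samples by powder diffraction, since films can pack differently from single crystals.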